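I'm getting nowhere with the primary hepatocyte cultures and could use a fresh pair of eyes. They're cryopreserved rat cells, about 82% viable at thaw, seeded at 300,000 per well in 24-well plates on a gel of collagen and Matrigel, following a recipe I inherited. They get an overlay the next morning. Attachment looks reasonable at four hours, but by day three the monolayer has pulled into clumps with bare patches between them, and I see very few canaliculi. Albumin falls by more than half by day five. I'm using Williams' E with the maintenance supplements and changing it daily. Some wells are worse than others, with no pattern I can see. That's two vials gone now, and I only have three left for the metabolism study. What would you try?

My best bet is a weak or uneven base gel that the cells pull apart, which fits good attachment followed by patchy clumping. Check your recipe's ratio. Dilute collagen mixed with an equal or greater volume of Matrigel can set softer than either alone, because each dilutes the other and the fibrils connect poorly. Matrigel-rich bases also encourage hepatocytes to aggregate. I'd switch to collagen I coated plates and keep Matrigel for the overlay, at 0.25 mg/mL in ice-cold medium.

Next is incomplete coverage, since gaps widen and canaliculi need cell contact. Try 350,000 to 400,000 viable cells per well, checking the lot sheet. Shake in a cross pattern rather than swirling, use plating medium with about 5% serum for four to six hours, then wash off dead cells and go serum-free.

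Finally, check that the maintenance medium is freshly supplemented, including insulin and 100 nM dexamethasone. Keep it to 0.4 to 0.5 mL, as hepatocytes need plenty of oxygen.

Before thawing, cast cell-free gels and check that they set evenly at about pH 7.4. If they're floppier than your collagen alone, try less Matrigel or a stronger collagen stock. Then split one vial between your gel and coated wells, each at both densities in triplicate, photographing before overlay and daily. Clumping only on gel implicates the base, while improvement at higher density points to coverage. If everything fails, ask the supplier whether the lot is qualified for sandwich culture.

If your metabolism study only needs short incubations, run it within the first day or in suspension, since rat P450 activity falls quickly anyway.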